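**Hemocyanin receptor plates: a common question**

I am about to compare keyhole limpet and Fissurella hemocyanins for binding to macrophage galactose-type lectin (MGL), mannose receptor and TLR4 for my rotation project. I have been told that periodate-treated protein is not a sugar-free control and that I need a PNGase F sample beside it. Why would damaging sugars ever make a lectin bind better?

The cause is unsettled. Periodate spares residues without vicinal diols, so damage to outer sugars may expose inner galactose. Alternatively, its aldehydes or crosslinks may increase coating, clustering or MGL capture. The effect itself is clear: on both hemocyanins in ELISA, oxidation raises MGL binding and lowers mannose receptor and TLR4 binding.

1. Label oxidized protein as a modified ligand, because it retains sugar and cannot define background.
2. Make the PNGase F digest. Although some glycan remains, it lowers the other two signals and leaves MGL near native, revealing what is specific to periodate.
3. Include dissociated, undigested protein if you digest under dissociating conditions, because these disrupt quaternary structure.
4. Coat native and treated forms equally and probe each with every receptor, because receptors move in opposite directions.
5. Repeat MGL on native and oxidized protein with GalNAc, mannose or EDTA, because MGL recognition needs galactose or GalNAc and calcium. For a persistent gain, try reducing residual aldehydes and retest.
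6. Record a gain blocked by GalNAc and EDTA, but not mannose, as periodate-induced binding with evidence of sugar recognition.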